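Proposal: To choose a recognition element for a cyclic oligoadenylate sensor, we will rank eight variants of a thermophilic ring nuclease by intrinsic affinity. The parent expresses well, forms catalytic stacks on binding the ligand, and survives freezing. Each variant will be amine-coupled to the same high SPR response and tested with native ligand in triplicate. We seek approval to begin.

Review: The ranking treats an overall rate of loss as though it had a single source. Where several sources feed one number, the named one is overestimated, and unequally if samples differ in the others. In fat-cell extracts, for instance, albumin left from isolation registers as cellular protein, so equal measured loads need not contain equal amounts of sample.

Equal coupling gives you no better protection. At high density, adjacent subunits probably stack and cleave, and product release is scored as dissociation. The parent could look tens of times weaker than it is, with no evident compensation from stacking. A variant that merely cuts slowly could then win as the best binder.

Please revise before starting. Couple the parent at six twofold dilutions, from 1 µM down to about 30 nM, and find where its native-ligand KD plateaus. Run a fully 2′-fluoro analogue alongside, after verifying by HPLC that it stays intact. Its KD should be independent of density and close to that plateau. If so, rank all eight variants with the analogue, including any that appear monomeric, since those may still assemble briefly and cleave.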